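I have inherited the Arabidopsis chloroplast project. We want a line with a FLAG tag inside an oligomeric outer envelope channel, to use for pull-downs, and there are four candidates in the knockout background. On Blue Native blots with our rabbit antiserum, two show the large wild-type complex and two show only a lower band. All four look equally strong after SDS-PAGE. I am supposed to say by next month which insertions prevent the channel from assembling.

What do I really know? Only that the antiserum sees no large complex in two lines. Even a polyclonal can depend on a few dominant epitopes. If the insertion spoils some and neighboring subunits cover others, the complex could be invisible while a smaller form stains well. The SDS blot cannot exclude that, because it shows unfolded protein.

First I will check delivery by fractionation and protease treatment of intact chloroplasts, with a protected internal protein as my integrity control. I also need to confirm that the detergent dissolves each variant, or it will never enter the gel.

Then comes the essential comparison: duplicate native blots from one extract, one with antiserum and one with anti-FLAG. I will include untagged wild type, the knockout, and a working variant tagged elsewhere. I will titrate both antibodies on native blots, which may need far more antibody, and take several exposures.

Anti-FLAG could miss the complex too, so I need function regardless. I will record at least 100 bilayer insertions per variant across three or more membranes and look for the wild-type conductance class, with knockout material as the control for crude envelopes. That tests assembly only if conductance depends on oligomer size. I will also score complementation, preferably at native expression.

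If the results disagree, I can add a second SDS dimension before probing or send gel slices for mass spectrometry. Both are reasonable, though I have no validation of them for this case.

A specific full-size band with either probe will mean that some complex forms, without telling me what fraction. Function without that band could mean a hidden, scarce, or detergent-sensitive complex, or an active smaller form. I will write "impaired assembly or stability" only if both probes find just smaller forms and function changes to match, and even then the effect could be indirect. Today's entry is "complex not detected with antiserum."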